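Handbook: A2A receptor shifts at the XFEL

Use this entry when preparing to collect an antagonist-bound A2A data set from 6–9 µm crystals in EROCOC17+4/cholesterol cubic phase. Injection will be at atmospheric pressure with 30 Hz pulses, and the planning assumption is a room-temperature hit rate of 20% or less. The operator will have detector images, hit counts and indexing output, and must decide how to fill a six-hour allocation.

1. Grow crystals at 20 °C in 9:1 (w/w) EROCOC17+4/cholesterol, which resists crystallizing when chilled. You may need more PEG than with monoolein.

2. Insulate the injector and set it to 4 °C. Running at room temperature can sacrifice almost half your indexed patterns.

3. Allow about 25 µL of sample. Use a 75 µm nozzle, 0.24 µL/min and room-temperature helium, since the gain is known under these conditions.

4. Accept lumpy, irregular flow. The cold stream is wider and breaks off less often, though how much each change contributes is unsettled.

5. Watch the lipid scattering. A diffuse band near 4.6 Å shows fluid chains without proving a cubic phase, while sharp rings warn of crystallized lipid.

6. Expect a lower share of hits to index, and inspect the failures. Multiple crystals per shot are the likely but unconfirmed cause. If overlaps dominate, try multi-lattice indexing before diluting.

7. Schedule by merged data, because reflection measurements rise by only about a third and resolution does not improve. Keep collecting at 4 °C unless sharp lipid rings appear, in which case return to 20 °C.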